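You might think that every neuron failing to sprout shows that your blocker works. But take a fragment that pulls the scaffold protein AKAP9 off the Golgi. During days of filming, it kills some neurons, possibly by building up there, and their deaths get scored as blocked regrowth. Too much exposure lets injury impersonate the effect you wanted.

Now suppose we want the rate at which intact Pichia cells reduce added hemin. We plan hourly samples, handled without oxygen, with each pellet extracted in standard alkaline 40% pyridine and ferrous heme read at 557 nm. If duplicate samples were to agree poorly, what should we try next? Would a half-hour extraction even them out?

Notice that we would be prolonging a severe treatment of cells that must stay whole. Pyridine corresponds to the fragment, and extra ferrous heme to the missing axons. On the yeast Candida albicans, 40% gives a rising signal, probably because reductants seep from damaged cells. If Pichia does likewise, even duplicates that agreed could both be too high.

The fragment is usable if you keep things short. Here you should also dilute. Strip the surface with 10% pyridine in 0.2 M NaOH for one to two minutes, pellet the cells, and then raise the liquid to 20%. Since the species is different, run 20% and 40% extractions alongside, and take the lowest strength giving stable scans and sufficient total heme after dithionite.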